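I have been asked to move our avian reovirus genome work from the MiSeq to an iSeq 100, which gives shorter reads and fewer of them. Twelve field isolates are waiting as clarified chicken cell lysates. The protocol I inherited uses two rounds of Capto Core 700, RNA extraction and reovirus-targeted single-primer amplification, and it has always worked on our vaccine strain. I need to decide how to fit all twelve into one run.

First, I will deplete chicken rRNA before reverse transcription, using DNA probes against 18S, 28S and mitochondrial RNAs, then RNase H, DNase I and beads. The resin misses large host molecules and the amplification is not selective enough, whichever instrument follows. Field isolates would be only about 1–5% viral, which our culture-adapted strain can conceal. Depletion usually lifts that above 50%, and on a small run I need that gain. The evidence is limited, so I will budget for 10% until I have mapped pilot reads to chicken and virus.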